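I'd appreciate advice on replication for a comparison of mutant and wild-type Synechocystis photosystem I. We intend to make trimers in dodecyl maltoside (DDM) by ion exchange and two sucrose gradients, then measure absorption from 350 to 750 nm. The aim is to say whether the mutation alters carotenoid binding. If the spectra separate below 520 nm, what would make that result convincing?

The usual first move is to repeat the purification and see whether the difference recurs. That cannot settle binding. These preparations can retain unequal loose carotenoid, which imitates a mutation effect at 350–520 nm. The imbalance could be chance or a real strain trait, and a strain trait would recur in your replicates. The effect is known with the Red_a mutant, so treat it as possible with yours.

Spend the first extra night on another gradient for both samples. Bring each stock to half strength with 30 mM Tricine-NaOH pH 8, 75 mM NaCl, 0.05% DDM, layer it on 10–30% sucrose in that buffer, and run for 12 hours at 242,832 × g. This takes away most loose-carotenoid signal with little effect on the red chlorophyll difference.

Compare trimer difference spectra from before and after, with each sample's 550–750 nm area scaled to its chlorophyll count per monomer. Loose pigment will leave you with only the red difference. Commit to independent preparations and pigment analysis for a binding claim only if the blue-green separation survives.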